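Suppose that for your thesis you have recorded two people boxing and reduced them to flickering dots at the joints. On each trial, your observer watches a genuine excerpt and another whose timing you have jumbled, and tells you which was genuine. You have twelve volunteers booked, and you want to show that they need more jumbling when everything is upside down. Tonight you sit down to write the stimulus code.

What will you jumble? Most of you would slide a whole arm in time against the other limbs. It sounds configural, and inversion is supposed to hurt configurations. Yet you would get about the same threshold both ways up. We think a boxer with intact limbs still looks like a person, so inversion costs the fake as much as the original.

You need to put the shoulder, elbow and wrist out of step with one another. Upright viewers then need only about half as much scrambling, and inversion takes that advantage away.

So give all your boxers three randomly chosen limbs and no head. Draw three time offsets within plus or minus kS/2, where k is strength and S is your 1.5-second duration. Deal those same three numbers to the joints of every limb, shuffling each time. Staircase k for each orientation, flipping both excerpts on inverted trials, and find 75 percent correct. Inverted over upright should be near two.

Keep your first idea as the control, with one of those offsets per limb. And if you switch to a lone walker or steady dots, pilot both versions, because the contrast is untested there.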